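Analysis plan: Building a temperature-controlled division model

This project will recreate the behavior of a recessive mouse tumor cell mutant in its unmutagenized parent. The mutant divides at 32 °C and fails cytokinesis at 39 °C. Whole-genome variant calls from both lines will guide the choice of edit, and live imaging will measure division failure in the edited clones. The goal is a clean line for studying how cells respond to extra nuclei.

Choosing the most damaging-looking substitution could yield a carefully edited line that divides normally at 39 °C. The required edit may be a knockout. In mouse FM3A cells, complete DIAPH3 loss causes temperature-sensitive division, although the gene seems dispensable at 37 °C. Its generality is unsettled, so we will allow for either kind of allele.

Eligible variants will be homozygous, absent from the parent, and either truncating or missense. Essentiality in standard culture will not be required. We will shortlist on involvement in cell division as a whole, since the stage of failure can differ among mutants of one gene.

Before editing, we will compare wild-type cDNAs with empty vector in the mutant at both temperatures. Candidates that are expressed without rescuing will lose priority. A rescued missense candidate will proceed to knock-in.

For a rescued truncation, mutant and parent grown at 32 °C will be immunoblotted using an epitope upstream of the break, to look for a residual fragment. We will then knock out the parental gene at 32 °C. If the knockout tolerates warming, we will examine any fragment and additional mutations. If it shows temperature sensitivity that cDNA reverses, we will adopt it as the model.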